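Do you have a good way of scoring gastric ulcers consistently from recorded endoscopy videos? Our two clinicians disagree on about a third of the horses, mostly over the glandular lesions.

Use the 0 to 4 Equine Gastric Ulcer Council scale for squamous lesions, but record glandular lesions descriptively, as the 2015 ECEIM consensus statement recommends. Glandular grading is known for poor agreement, so your clinicians' experience is common.

1. Make a tick-box form covering site (cardia, fundus, antrum, pylorus), distribution (focal, multifocal, diffuse), contour (flat, raised, depressed), appearance (hyperaemic, haemorrhagic, fibrinosuppurative) and severity (mild, moderate, severe).
2. Have both clinicians review about 15 disputed videos together, write down their rules and save reference stills. Settle first whether reddening alone counts as a lesion.
3. Mark poorly seen regions as not assessable, so they are never counted as normal.
4. Test the rules on 20 to 30 different videos, scored independently on the same monitor, in random order and blind to horse and treatment.
5. Report percentage agreement and kappa, weighted for ordered grades. Above about 0.6 is a reasonable target.
6. Score the full set, keeping both original scores and sending disagreements to a third reader.

If agreement stays poor, reduce the glandular outcome to normal, reddening only or mucosal disruption. For treatment studies, comparing each horse's two videos side by side with the dates hidden is a useful alternative.

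Ask scorers to note a timestamp for each lesion, which quickly shows whether they saw different things or named the same thing differently.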